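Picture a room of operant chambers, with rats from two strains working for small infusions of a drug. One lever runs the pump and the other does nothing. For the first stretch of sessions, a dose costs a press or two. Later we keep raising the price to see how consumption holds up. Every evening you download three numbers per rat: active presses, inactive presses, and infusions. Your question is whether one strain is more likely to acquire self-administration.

Those numbers come from at least three kinds of rat. One takes little drug. One takes plenty and picks the right lever. The third takes plenty while hitting both, perhaps because wasted presses hardly matter yet. If you dismiss that third kind after training, whichever strain has more of them can look worse at acquiring than it is.

So let them face the higher prices, provided their catheters work. Decide on a scoring window beforehand. If active presses reach double the inactive presses there, call them late acquirers and use their demand data. If that never happens, they are non-acquirers.

How much is plenty? Ask your own saline controls, matched for strain, days, cues, and schedule, because rats press even without drug. A rat's three-session average must beat their upper 95% confidence limit, mean + t × SD/√n, with n controls and n − 1 degrees of freedom. Apply that only during training, since price drives consumption down.

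The evidence here is slim, and practice or age could also explain the improvement. Show both the early and final counts, and remember that a vanished gap does not prove the strains are alike.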